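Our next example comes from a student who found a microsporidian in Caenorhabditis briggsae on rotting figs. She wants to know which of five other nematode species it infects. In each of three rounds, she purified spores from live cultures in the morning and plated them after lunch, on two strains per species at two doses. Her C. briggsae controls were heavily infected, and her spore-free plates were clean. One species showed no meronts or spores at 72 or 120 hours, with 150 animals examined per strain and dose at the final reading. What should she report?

A negative in an infection assay describes the spores as well as the host. Spores kept at −80°C can lose the ability to infect a barely susceptible species while still infecting a permissive one. The evidence for this is thin, but if she had drawn her inoculum from the freezer, I would ask her to repeat the negative with a new preparation, however good her controls looked.

Now look at her timetable. She purified in the morning and plated that afternoon, in every round. These spores were never stored, so storage cannot explain the result. She also covered two strains, a higher dose and a late reading. She can take her counts at face value, with no further experiment.

She should write that no infection was detected, and state the strains, doses, temperature, scoring times and spore age. With no infections among n animals, the 95% upper bound on the infected fraction is about 3/n. Here that is 3/150, or 2%, for each strain and dose with the inocula she used.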